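I would have taken a gene's absence from a phased genome assembly as gene loss. But FALCON-Phase, in sorting the two parental copies, clips off sequence ends that fail to align, probably because of structural differences. Genes on those ends disappear without notice.

Migration assays have a similar gap. People count cells clinging beneath a porous membrane, while over long runs some cross and drop off. A drug that loosens attachment can seem to block movement. Both methods overlook whatever they are bad at holding.

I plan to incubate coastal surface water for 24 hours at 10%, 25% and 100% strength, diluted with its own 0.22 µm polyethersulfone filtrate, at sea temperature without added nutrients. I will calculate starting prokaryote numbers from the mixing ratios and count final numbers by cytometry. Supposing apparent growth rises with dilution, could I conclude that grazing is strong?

I too am trusting a selective step to hold everything, so I should ask where the exceptions go. Small cells are my clipped ends and fallen migrants. Mine, though, are poured back into the experiment, appearing in the final count but missing from the calculated start. They will masquerade as growth, most of all in the weakest mixture, just as relief from grazing would.

So I couldn't conclude that. About a tenth of coastal prokaryotes normally get through, 9-15% with this material. At 12%, my 10% bottle starts at 21%, yielding about 0.7 per day of apparent growth with no division at all.

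I'll count every mixture at time zero and use ln(Nₜ/N₀)/t, keeping the whole-water fraction as relative grazer abundance. Since the passing cells are smaller and belong to a different blend of taxa, I'll also incubate filtrate alone to see how they grow.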